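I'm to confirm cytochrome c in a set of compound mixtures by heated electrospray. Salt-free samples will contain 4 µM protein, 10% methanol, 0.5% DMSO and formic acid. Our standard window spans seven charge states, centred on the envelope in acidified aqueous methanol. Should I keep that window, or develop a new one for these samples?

Acid stripping out the heme is no concern, since cytochrome c holds it covalently.

The samples do contain something the reference lacks, and an additive can push signal outside an inherited window if there is enough of it. Roughly 5–15% DMSO can lower the charge of acid-unfolded proteins, by two or three near 15%, low volatility notwithstanding. Labs disagree about that, so at those levels I'd check in the actual solvent.

Mine is only 0.5%. Below about 3%, charge changes little or rises slightly, which a centred window seven states wide easily accommodates. I'll keep the standard window, infuse the samples with our usual source settings, and confirm the mass as normal.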